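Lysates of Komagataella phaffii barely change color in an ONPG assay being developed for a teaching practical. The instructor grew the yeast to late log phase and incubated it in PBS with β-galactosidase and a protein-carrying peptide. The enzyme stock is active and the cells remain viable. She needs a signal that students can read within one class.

Change the buffer before attempting spheroplasting. In baker's yeast and Candida utilis, Xfect peptide delivers this large enzyme about equally well with the wall present, so digestion mainly adds fragility. That is only a starting assumption for Komagataella. Using Xfect and intact cells, compare PBS against unsalted 10 mM MES, pH 6.0, at both early log (OD600 below 1) and mid-log phase. Choose the condition giving the most trypsin-resistant activity above a protein-only control. Also measure the enzyme alone in both buffers, so that faster catalysis is not mistaken for better uptake.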